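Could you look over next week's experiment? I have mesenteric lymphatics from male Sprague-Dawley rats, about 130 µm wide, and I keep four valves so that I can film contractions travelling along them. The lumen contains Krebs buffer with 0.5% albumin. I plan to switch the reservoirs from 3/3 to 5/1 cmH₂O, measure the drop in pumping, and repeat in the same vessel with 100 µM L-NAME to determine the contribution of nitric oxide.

Expect almost no drop to block. Four-valve segments seldom respond to that gradient in plain albumin buffer, even when healthy, probably because shear is too low.

For filming, add 1 mM L-arginine to the luminal solution. Most long vessels then show inhibition, which you should label as enhanced.

Keep L-NAME for separate, arginine-free vessels, since the supplement often overrides 100 µM. Make your before-and-after comparison in two-valve segments, which usually respond unaided. The supporting evidence is limited, so try both preparations on your rig first.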